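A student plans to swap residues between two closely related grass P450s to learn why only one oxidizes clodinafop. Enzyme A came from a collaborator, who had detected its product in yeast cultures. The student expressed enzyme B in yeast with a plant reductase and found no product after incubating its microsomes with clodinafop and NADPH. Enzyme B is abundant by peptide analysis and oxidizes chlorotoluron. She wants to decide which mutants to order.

Question 1. Has she established a difference for the mutants to explain?

She has not, because the enzymes were tested in different formats. Clodinafop oxidation can be undetectable in microsomes yet appear at low levels in intact cells, for reasons that remain unsettled. Abundant protein and activity on chlorotoluron do not exclude this.

Question 2. What should she do before ordering?

She should incubate induced cultures carrying A, B, or empty vector with clodinafop for 24 hours, then compare the supernatants by LC–MS. A supplies the positive control on the same substrate, and the empty vector reveals what yeast does unaided. Running A in microsomes with NADPH would also test whether her original assay could detect this reaction.

Question 3. Which outcome would justify the swaps?

If A gives product above background and B does not, she has a difference worth pursuing. If both give product, her premise fails, and culture peak sizes cannot be treated as specific activities. If neither does, the assay is unvalidated and says nothing about B.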